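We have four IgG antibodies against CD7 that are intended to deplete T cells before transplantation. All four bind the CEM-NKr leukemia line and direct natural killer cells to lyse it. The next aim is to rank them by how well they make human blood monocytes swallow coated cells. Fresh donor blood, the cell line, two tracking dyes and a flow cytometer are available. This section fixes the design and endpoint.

Most people would first reuse CEM-NKr, since it works in the killing assay. However, killing needs only contact, while engulfment requires enclosing the target. CEM cells are larger than monocytes, which is probably why active antibodies can give only background uptake with them. Our default targets will therefore be the smaller primary CD4+ T cells, purified by negative selection.

We will coat 30,000 dye-labeled targets for 30 minutes at 37°C, piloting 0.05–1 µg/mL antibody, and then add 90,000 differently labeled monocytes for three hours. No-antibody wells will set the target-dye gate. Events with surface CD3 will not count as uptake, because they indicate attached T cells.

Antibodies will be ranked by the percentage of monocytes positive for target dye, minus that percentage with a matched irrelevant antibody.

The size explanation is unproven, and results with cell lines are mixed across laboratories. The pilot will therefore run both targets side by side with the same monocytes. No candidate will be dropped because of a negative result on the line alone.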